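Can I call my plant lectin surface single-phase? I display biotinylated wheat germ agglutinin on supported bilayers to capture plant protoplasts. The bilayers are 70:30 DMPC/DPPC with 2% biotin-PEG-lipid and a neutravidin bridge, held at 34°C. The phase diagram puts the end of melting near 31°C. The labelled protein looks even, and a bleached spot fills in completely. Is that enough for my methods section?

Image the bilayer by atomic force microscopy (AFM) at 34°C both before and after adding neutravidin. Scan fields about 3 µm wide, add your usual protein load in the liquid cell, wait an hour, and scan again.

You are only a few degrees above melting, where neutravidin binding can apparently create gel patches that a bare-lipid diagram cannot predict. They are too small to resolve by ordinary fluorescence, and anchors travel around them, so the spot still refills.

Next, compare diffusion with pure DMPC, matching support, temperature, anchor fraction and protein loading. For a brief, uniform circular bleach, D = 0.224w²/t, where w is the radius and t the recovery half-time. A reproducible slowdown of even 10–20% suggests obstacles.

The evidence is narrow and gel identity is inferred, so check that any patches vanish reversibly on warming and are absent from coated DMPC. For now, write "mobile ligands in a connected fluid phase that may contain gel nanodomains". If you need one phase, raise the DMPC fraction well into the range where D has levelled off.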